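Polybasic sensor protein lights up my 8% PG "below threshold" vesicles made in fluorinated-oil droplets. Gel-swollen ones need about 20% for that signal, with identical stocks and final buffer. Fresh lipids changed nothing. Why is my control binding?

Your droplet-made vesicles are probably more negative than 8% PG implies. I would consider these causes in order.

1. Droplet fusion and release can enrich PG, possibly by losing PC to the oil. PC may be retained only a third as well, which would turn 8% PG into about 20%. Retention may vary with formulation, so measure the released PG:PC ratio by HPLC or mass spectrometry and adjust the input. For a final 8%, try about 3% and remeasure, though yield may fall.
2. Anionic Krytox, added or present as a surfactant impurity, may carry over. Reduce it, if fusion allows, and wash the released vesicles.
3. Residual oil or release agent may create packing defects that favour insertion. Use less release agent and collect promptly.

Make 0, 3 and 8% PG vesicles both ways. Binding to droplet-made pure PC, if it forms, indicates residue, while a shifted threshold alone fits either charge explanation. Binding that survives 500 mM salt, osmotically balanced, suggests insertion. Meanwhile, use gel-swollen vesicles for threshold measurements.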